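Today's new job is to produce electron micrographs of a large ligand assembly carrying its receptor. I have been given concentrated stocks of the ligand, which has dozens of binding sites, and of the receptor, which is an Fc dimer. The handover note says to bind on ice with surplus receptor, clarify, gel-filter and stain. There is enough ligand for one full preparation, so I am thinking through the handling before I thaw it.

A precipitate from this sort of mixture can consist of perfectly good complex. Chilling takes nearly all atacicept-bound BAFF 60-mer out of solution, and room temperature restores the intact, coated particles. If my pair does likewise, clarifying cold would cost me the preparation. I don't know that yet, so I'll ice a drop and rewarm it. If the cloudiness comes and goes, I'll keep the cold pellet, take it up in room-temperature buffer and gel-filter at room temperature, leaving the fractions on the bench. I'll suspect permanent crosslinking only if warming fails.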